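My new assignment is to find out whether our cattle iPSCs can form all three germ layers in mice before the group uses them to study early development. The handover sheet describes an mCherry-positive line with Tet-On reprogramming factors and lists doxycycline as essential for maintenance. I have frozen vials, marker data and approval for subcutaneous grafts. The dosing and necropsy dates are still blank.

The word "essential" should shape this plan. Pig cells with the same requirement can stay dependent even as sizable tumors, which may narrow by half in a week off the drug. Cattle cells might do likewise. Two weeks of dosing and a long wait could then leave me with almost no tissue and no answer about potency.

I will write a size rule in place of dates. Mice get doxycycline at 2 mg/mL in their water from the day of grafting until the tumor is nearly 10 mm, inside our approved limits. Necropsy follows one week after dosing ends. At that point I can look for βIII-tubulin, smooth muscle actin and SOX17 in mCherry-positive cells, together with histology, without waiting for mature structures.

I will reserve about two months of housing, though that estimate is borrowed from sparse experience in another species. Daily caliper readings after withdrawal will show how our grafts respond, and any that drop to 5 mm or half their diameter will come out that day.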